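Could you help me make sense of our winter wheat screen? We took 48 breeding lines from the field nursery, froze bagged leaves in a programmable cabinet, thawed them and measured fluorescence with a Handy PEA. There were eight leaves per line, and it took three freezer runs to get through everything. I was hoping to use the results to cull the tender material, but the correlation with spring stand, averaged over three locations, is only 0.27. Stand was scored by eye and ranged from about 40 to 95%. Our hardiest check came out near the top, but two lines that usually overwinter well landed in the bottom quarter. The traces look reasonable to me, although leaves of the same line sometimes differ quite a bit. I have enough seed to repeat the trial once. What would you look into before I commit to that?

I'd look first at differences among the three freezer runs and at your sampling date, and hold off culling. Your existing data can settle much of this.

1. Plot results by run and shelf. If the two surprising lines shared a harsh run, that is your likely explanation. Adjust using shared checks, or cautiously center each run if lines were allocated randomly. Next time, put every line in every run.

2. Check the weather before sampling. Undamaged leaves cut in late winter, after weeks of frost, tend to predict survival better than freshly hardened ones. As a provisional check, line means for RC/CSo, RC/CSm, TRo/CS and ETo/CS should all correlate negatively with dissipation, DIo/CS. Positive or mixed signs suggest you sampled too early.

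3. Look for nearly undamaged and dead leaves within a line, which suggests uneven supercooling. Add ice to every bag, hold at −2 °C, then cool at about 2 °C per hour. Standardize leaf age, thawing and dark adaptation.

4. Correlate stand among locations. Poor agreement suggests patchy establishment, disease or ice damage. Use sites with real cold injury, and score against autumn stand.

5. Check the spread in Fv/Fm. Values bunched near 0.8 or near zero mean the temperature was wrong, so pilot −12, −15 and −18 °C on checks. For ranking, the four indices above are more dependable.

If spring growth hasn't started, recut the checks and those two lines now, which costs no seed. When you resow, add spare plants for a crown regrowth test. If a late winter leaf ranking proves repeatable but still misses survival, cull on regrowth instead.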